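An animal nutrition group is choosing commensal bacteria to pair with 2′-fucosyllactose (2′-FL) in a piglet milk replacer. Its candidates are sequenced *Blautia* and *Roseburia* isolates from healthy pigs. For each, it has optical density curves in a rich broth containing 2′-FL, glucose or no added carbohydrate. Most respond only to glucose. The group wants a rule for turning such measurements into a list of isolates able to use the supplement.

Start with what produces a curve. In medium m, background nutrients support growth with area A(none, m). The sugar's contribution is therefore

D(m) = A(2′-FL, m) − A(none, m).

A positive D requires that the strain has the necessary machinery, that it operates in m, and that consumption adds biomass. A zero can reflect failure of any condition, although only the first concerns inability. Replication sharpens D without separating these explanations. Glucose bypasses the oligosaccharide machinery, so it cannot separate them either.

It follows that m must vary. Some clostridia show no benefit from 2′-FL in Reinforced Clostridial Medium but use it in yeast-Casitone, which is YCFA lacking fatty acids. The cause is unknown, and whether pig isolates behave similarly needs testing. Run yeast-Casitone beside the original broth with 1% 2′-FL, giving each no-sugar, glucose, uninoculated and known-user controls. Calculate D over 48 hours to accommodate lags, and weigh it against replicate spread.

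Because consumption need not add biomass, the substrate must also be observed directly. Separate supernatants by thin-layer chromatography alongside uninoculated medium and 2′-FL, lactose and fucose standards. Cleavage releases lactose and fucose, so accumulation of both proves nothing further. Fucose alone is consistent with lactose consumption. Acetate or butyrate above the no-sugar control confirms fermentation.

Finally, an enzyme must meet its substrate. An intact GH95 fucosidase can do so if it is secreted or if a fucosyllactose transporter, with its binding protein, brings the sugar inside. Check both routes in negative isolates before trying additional media. Either makes masking plausible, whereas GH95 without them does not.

The rule follows. Depletion plus extra growth or fermentation in any medium identifies a user, reported with medium and extent. Intact sugar across media, despite consumption by the known user, means "use not detected" under those conditions. One flat growth comparison remains undetermined. None of these establishes use inside a piglet.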